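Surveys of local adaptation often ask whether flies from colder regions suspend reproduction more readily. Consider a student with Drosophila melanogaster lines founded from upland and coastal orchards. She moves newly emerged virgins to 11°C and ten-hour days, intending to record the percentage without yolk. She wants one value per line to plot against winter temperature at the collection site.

Find when each line is most deeply arrested before reducing it to one value. Deep arrest is temporary. As a working expectation, about half of females carry yolk after one to two weeks, the fewest do near three weeks, and about half do again after six to nine weeks of unbroken cold. Lines scored on one arbitrary date may thus differ merely because they are at different points along this course.

Assign at least four independent groups of ten females per line to each of weeks 0, 1, 2, 3, 4, 6 and 9. Calculate the proportion p of the n females that have any egg chamber at stage 8 or beyond. Its standard error is sqrt(p(1−p)/n), before variation among vials. Plot each line's minimum against winter temperature, and report its timing and the later rise separately.

The expected curve derives from few laboratory stocks, so orchard lines may depart from it. Where resources permit only one endpoint, use three weeks and describe the result as incidence at that age.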